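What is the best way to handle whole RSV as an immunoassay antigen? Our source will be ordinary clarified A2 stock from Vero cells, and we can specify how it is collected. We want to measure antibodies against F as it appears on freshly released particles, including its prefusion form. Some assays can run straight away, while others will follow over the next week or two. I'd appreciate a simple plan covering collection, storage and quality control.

Most people would leave the virus untreated and refrigerate it, expecting that to keep it closest to native. In these stocks, however, the prefusion share of F drops steeply after one day at 4 °C and is nearly gone after three. A total F assay won't reveal the loss. Plan to use part of the lot immediately and fix the rest.

1. Specify collection at 60–63 hours, with cold scraping and clarification and no sonication. Stocks can be poor in prefusion F from the outset, particularly sonicated ones.
2. Run any assays that use unfixed virus on collection day.
3. That same day, bring the remainder to about 0.05% formaldehyde and incubate it for 24 hours at 25 °C. Record the concentration as formaldehyde so that nobody mistakes it for formalin. Avoid the classic 1:4000 treatment for 72 hours at 37 °C, which retains little prefusion F.
4. Dialyze into 550 mM sodium chloride, freeze aliquots at −80 °C, and verify inactivation separately.
5. For quality control, use a sandwich ELISA with AM22 to detect prefusion F and motavizumab to detect total F. The capture antibody must block neither. Titrate each sample next to a stabilized prefusion standard.
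6. For each detector, take the standard concentration at a chosen linear-range absorbance and multiply it by the sample dilution factor giving that absorbance. The AM22 value divided by the motavizumab value is your prefusion ratio.
7. Measure it at collection, after fixation, and after one and three refrigerated days.

A low initial ratio calls for a different harvest. If the ratio falls in fixed material, titrate the formaldehyde. The usable range is roughly 0.016–0.18%, though those edges rest on one run. If both signals fall, look for overfixation, antigen loss or failed capture.

Once a fixed lot keeps a high ratio, thaw a new aliquot for each assay day.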